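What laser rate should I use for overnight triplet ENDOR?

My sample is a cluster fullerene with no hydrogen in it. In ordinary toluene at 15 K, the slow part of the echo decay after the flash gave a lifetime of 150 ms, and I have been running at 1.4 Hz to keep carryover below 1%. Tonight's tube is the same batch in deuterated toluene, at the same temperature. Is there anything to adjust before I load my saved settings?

Drop to 1 Hz provisionally, and remeasure the lifetime in tonight's tube before starting. Deuterating the glass alone can lengthen a slow triplet's life, even when the molecule has no hydrogens. Molecular and matrix decay rates add, and yours total just 6.7 s⁻¹, so losing 1 s⁻¹ or so would push your saved settings past your carryover limit.

Allow for 1.3 to 1.4 times the old lifetime, or up to 210 ms. With a surviving fraction r = 0.01, f ≤ 1/[τ ln(1/r)] gives about 1 Hz. There is little evidence on how well that multiplier transfers between compounds, which is why you need your own number.

To get it, flash at 0.5 Hz and scan the delay out to at least 1.1 s. Fit the slow absorptive tail separately from the early polarization decay. Provided spin–lattice relaxation is much faster than the tail, its time constant is your lifetime. Recalculate f, then check that halving it leaves both the signal per shot and the lifetime unchanged. Record the solvent's isotopic composition alongside the result.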